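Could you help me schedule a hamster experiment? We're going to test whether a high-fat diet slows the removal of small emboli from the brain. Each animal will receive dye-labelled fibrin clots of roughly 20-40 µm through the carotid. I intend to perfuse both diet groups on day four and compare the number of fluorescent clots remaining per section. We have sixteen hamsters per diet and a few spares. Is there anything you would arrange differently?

Use the spares to choose your endpoint before committing both groups. Small fibrin clots can become undetectable in rat brain within a day of successful delivery, while some reportedly last days in mice. Neither tells us the timing in hamsters. If yours go quickly, both diets could score zero on day four, hiding any difference.

1. Add polystyrene beads in a second colour to the clots, using the smallest number you can dependably locate.
2. Perfuse a few animals at 1 hour and a few at 24 hours.
3. Count beads first. If they are missing, correct the injection.
4. If the one-hour brains contain beads alone, check the clot label and try an earlier time.
5. If clots are present early but gone at 24 hours, stain for fibrin to see whether unlabelled clots remain, and move the comparison early.
6. If clots survive, extend the sampling towards day four.

Keep the beads in the main experiment so that failed injections can be excluded. If you can't spare the pilot animals, compare the diets within the first hour.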